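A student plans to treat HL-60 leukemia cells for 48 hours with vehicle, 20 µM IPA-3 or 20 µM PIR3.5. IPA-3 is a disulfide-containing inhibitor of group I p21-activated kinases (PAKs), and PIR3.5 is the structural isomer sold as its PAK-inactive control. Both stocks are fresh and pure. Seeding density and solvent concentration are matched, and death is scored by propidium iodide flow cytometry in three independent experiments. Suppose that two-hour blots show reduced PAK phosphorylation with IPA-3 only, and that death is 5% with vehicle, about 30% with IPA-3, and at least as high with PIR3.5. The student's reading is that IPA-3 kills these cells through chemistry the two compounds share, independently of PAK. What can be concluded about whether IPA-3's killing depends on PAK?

Fresh, pure stocks and matched solvent and seeding make a handling artefact unlikely, and a rise from 5% to about 30% death, if consistent across three experiments, is convincing toxicity. The blots support early PAK inhibition by IPA-3 alone. They do not exclude a later effect of PIR3.5 on PAK, but even granting that it stays inactive for 48 hours, the inference needs a further step.

That step is the assumption that whatever kills the PIR3.5-treated cells operates equally strongly in the IPA-3-treated cells. Shared chemistry is plausible, since both compounds are disulfides that could consume glutathione or modify protein thiols. However, moving substituents around an aromatic ring can alter disulfide reactivity, uptake, lifetime and protein targets, as the isomers' different effects on PAK already illustrate. Equal nominal concentrations therefore do not guarantee equal off-target injury.

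Two explanations remain. Both compounds might kill through thiol stress, with PAK inhibition incidental. Alternatively, IPA-3 might kill largely through PAK inhibition, while PIR3.5 has a separate or stronger toxicity of its own. Both predict the stated blots and death percentages, and propidium iodide cannot separate them because it reports membrane failure whatever the cause. Rescue by a thiol antioxidant would not decide the matter either, because reducing IPA-3 can also abolish its inhibition of PAK.

The data would show that PIR3.5 can kill without detectable early PAK inhibition, which makes it uninformative as a negative control for death at this dose. I would ask the student to report the PAK dependence of IPA-3's killing as unresolved. If a mechanistic claim is needed, it should rest on whether an IPA-3-resistant PAK, verified to maintain signalling during treatment, protects the cells.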